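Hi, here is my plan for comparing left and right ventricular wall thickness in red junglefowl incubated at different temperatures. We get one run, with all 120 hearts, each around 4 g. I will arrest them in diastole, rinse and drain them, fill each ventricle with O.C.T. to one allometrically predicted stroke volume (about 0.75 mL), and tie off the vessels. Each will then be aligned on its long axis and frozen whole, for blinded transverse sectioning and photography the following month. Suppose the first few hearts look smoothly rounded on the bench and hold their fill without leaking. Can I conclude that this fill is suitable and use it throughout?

The thickness you photograph will depend on how much O.C.T. is in each ventricle when it freezes, relative to that chamber's capacity. Diastolic arrest and draining give you a reasonably consistent starting point, and alignment and blinding deal with oblique cuts and scoring bias. A month of storage should cost little if the hearts are sealed against drying.

The injected volume need not stay in the ventricles, though. Tying the vessels closes the exits from the heart but leaves the route back into the atria. This matters especially in birds, whose right atrioventricular valve is a muscular flap that may seal poorly after arrest. A heart could look rounded and lose nothing onto the bench while its two ventricles retain quite different amounts.

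Whatever stays may also be the wrong amount. Stroke volume is what a living ventricle ejects, and an allometric prediction of it does not tell you what an excised chamber comfortably holds. Your two fills total 1.5 mL against roughly 3.8 mL of tissue. If that is too much, the thin right wall will stretch far more readily than the left, and an overstretched heart also looks smooth. Should incubation temperature alter chamber size or compliance, the distortion would differ between your groups.

Freezing then expands the mostly aqueous fill by up to about 9%. That alone would thin a wall by only a few percent, but the outside freezes first, so the expanding core could also split it. You would see none of this until sectioning, with all 120 hearts already committed.

So no, the bench check leaves a real risk of distorted or unmeasurable right walls. Before the run, fill a few spare, similarly sized chicken hearts with 0.75 mL and a couple of smaller volumes, then freeze and section them exactly as planned. Use the fill that opens both cavities while leaving the walls intact and the atria undistended.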